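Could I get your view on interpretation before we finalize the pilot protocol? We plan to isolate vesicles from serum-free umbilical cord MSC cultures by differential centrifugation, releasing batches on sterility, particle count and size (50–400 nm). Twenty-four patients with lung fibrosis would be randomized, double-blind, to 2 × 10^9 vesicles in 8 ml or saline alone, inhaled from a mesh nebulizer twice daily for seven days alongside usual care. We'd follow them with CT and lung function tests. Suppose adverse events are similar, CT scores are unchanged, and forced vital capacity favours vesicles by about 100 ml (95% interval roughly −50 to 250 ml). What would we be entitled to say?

You could say that seven days of this inhaled preparation raised no evident safety signal in a small pilot, and that efficacy remains unresolved. The FVC estimate favours treatment, but is compatible with slight harm, no effect or a worthwhile benefit.

I do wonder whether the vesicles leave the nebulizer as they went in, since some could be damaged at the mesh. That would matter if you were claiming that a specific dose of intact vesicles does or doesn't work. But mesh devices are comparatively gentle, their micrometre-scale holes are much larger than your particles, and you are randomizing patients to the preparation as nebulized. Any loss is part of the treatment being tested, so the comparison stands. Just describe 2 × 10^9 as the loaded dose.

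What limits you is having about twelve patients per arm. Even with no serious events in the treated group, the upper 95% bound on their rate would be roughly one in four, so you can't claim that safety is established. Unchanged CT scores add little either way, because fibrosis changes slowly.

I'd write: “Nebulized vesicles were tolerated over seven days, with adverse events similar to saline. CT scores were unchanged, and the FVC difference was inconclusive (100 ml; 95% interval −50 to 250 ml).” That supports a larger, longer trial, and I'd prespecify safety and feasibility as this pilot's primary outcomes.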